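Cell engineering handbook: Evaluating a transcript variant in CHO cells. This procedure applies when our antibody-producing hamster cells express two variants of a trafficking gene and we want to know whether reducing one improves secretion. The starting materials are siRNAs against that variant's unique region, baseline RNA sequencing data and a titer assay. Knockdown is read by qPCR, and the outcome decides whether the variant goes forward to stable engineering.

1. Measure both variants and a shared region for every siRNA. An siRNA that matches one variant often reproducibly increases or decreases the other, usually by less than it changes its target. Because the direction differs between siRNAs, a target-only assay cannot tell you what mixture the cells contain.

2. Transfect four siRNAs in separate wells. Potency is uneven, pooling hides individual behavior, and two siRNAs can agree on a titer change that others fail to reproduce.

3. Add a non-targeting control, an independent control transfection and a pool against all variants. These supply the baseline, the noise and the whole-gene comparison. A negative result with the pool does not exclude a variant-specific effect.

4. Convert Ct values with 2^(−ΔΔCt). Record the target level T, the other variant's level S, and T/S. For illustration, T = 0.3 gives a ratio shift of 0.25 when S = 1.2, but 0.40 when S = 0.75. Assuming S = 1 would make these treatments look identical.

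5. Complete three independent transfections. Accept a shift in S as real when it recurs and exceeds the variation between controls.

6. Compare the shared region with fT + (1 − f)S, taking the target's baseline fraction f from the sequencing data. Disagreement suggests an assay problem or an overlooked variant.

7. Retain siRNAs that lower the target both absolutely and relative to the other variant. Movement in S alone does not disqualify one, but similar falls in both amount to whole-gene knockdown.

8. Plot titer against T, S and T/S. The case for engineering is strongest when the gain survives either direction of S and differs from knockdown of the other variant. Otherwise, that variant or off-target effects could be responsible.

These expectations rest largely on a few genes in one mammary line. Some siRNAs leave other variants unchanged, so pilot each one in CHO cells.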